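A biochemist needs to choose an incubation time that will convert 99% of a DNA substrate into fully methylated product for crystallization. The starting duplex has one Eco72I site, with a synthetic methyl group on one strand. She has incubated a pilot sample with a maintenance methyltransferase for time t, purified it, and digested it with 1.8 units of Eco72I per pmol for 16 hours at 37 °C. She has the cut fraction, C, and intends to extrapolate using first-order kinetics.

Begin with what each molecule contributes to the products. Unmethylated DNA, fraction N, is all cut, and fully methylated DNA contributes almost nothing. Hemimethylated DNA, fraction H, is cut with probability h, very roughly 0.5 here for either methylated strand. Thus C = N + hH.

Her substrate has N = 0, so H = C/h. First-order conversion means H = exp(−kt), giving

k = −ln(C/h)/t, and the required time is ln(100)/k.

Treating all intact DNA as product silently sets h to 1. Suppose C were 0.25 and h were 0.5. That shortcut would imply 75% conversion instead of 50%, doubling k. She would stop at half the necessary time, with only 90% converted. Assuming h is zero because a methyl group adjoins the cleaved bond is also wrong.

Since one half is only a rough guide, and enzyme units cannot predict h, she must measure it. She should digest all four synthetic methylation states alongside the pilot, confirm complete cutting without methylation and resistance with both strands methylated, and take h from the duplex matching her starting material.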